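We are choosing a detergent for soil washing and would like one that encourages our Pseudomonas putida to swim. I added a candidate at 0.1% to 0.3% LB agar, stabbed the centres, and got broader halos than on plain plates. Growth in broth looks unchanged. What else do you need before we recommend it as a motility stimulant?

Recommending it now could credit the bacteria with a change that happened in the gel. Bile salts, which are detergents, can soften 0.3% agar even at 0.1%, and weaker agar should be easier to cross. That evidence is thin and does not establish that your detergent does the same, so check it.

1. Place identical small beads on uninoculated plates with and without detergent. Compare sinking over a fixed time at assay temperature. If firmness is unchanged, keep your recipe.
2. If it falls, pour detergent plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre. Repeat your assay with the closest firmness match. Include neighbouring concentrations in both media, since pores may still differ.
3. Wash cells grown with and without detergent, immediately stab them into plain plates, and read early. The gels are then identical, although a short-lived response could be missed.
4. Film cells grown and kept in each broth, scoring motile fraction and speed as path length over time.

Base your recommendation chiefly on the films, which keep the detergent present without involving agar.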